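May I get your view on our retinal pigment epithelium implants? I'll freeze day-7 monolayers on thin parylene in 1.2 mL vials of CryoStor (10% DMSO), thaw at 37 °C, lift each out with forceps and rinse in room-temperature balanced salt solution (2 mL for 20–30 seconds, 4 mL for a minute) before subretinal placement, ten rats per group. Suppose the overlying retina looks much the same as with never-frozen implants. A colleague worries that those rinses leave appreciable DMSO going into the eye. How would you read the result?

The concern turns on how much DMSO such a small object can carry. A 10% solution is about 1.4 M, but parylene absorbs very little, so the relevant reservoirs are the adhering liquid and the cells themselves.

For the adhering liquid, suppose generously that the implant and forceps transfer 5 µL each time. The first rinse dilutes this about 400-fold and the second about 800-fold, leaving roughly 4 µM with complete mixing. DMSO diffuses across a 100 µm liquid film in about ten seconds, so the rinse times are adequate. Even clearance a hundred times poorer would leave less than 0.01%, compared with the roughly 0.1 to 1% at which sustained exposure becomes a concern.

DMSO inside the cells leaves more slowly, but it crosses membranes over seconds to tens of seconds at room temperature, and every cell in a monolayer faces the rinse. Most should escape in 80 to 90 seconds. The reservoir is also tiny: a rat-sized implant of roughly 1 mm², with cells 10 µm tall, holds about 10 nL. If a tenth of the original DMSO remained, that would be about 1.4 nmol, or around 0.005% in a 2 µL subretinal bleb, before further diffusion and choroidal clearance. Even with no efflux during rinsing, the bleb would briefly reach only about 0.05%. A harmful exposure would require something like transferring a droplet of unrinsed freezing medium.

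The result is best read at face value: frozen, thawed and rinsed implants are tolerated by the overlying retina about as well as never-frozen ones, at the resolution of the examination. Residual DMSO is very unlikely to be appreciable, and the rinses need no change. Similar appearance does not by itself establish equal visual function, but it gives no reason to suspect hidden solvent injury.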